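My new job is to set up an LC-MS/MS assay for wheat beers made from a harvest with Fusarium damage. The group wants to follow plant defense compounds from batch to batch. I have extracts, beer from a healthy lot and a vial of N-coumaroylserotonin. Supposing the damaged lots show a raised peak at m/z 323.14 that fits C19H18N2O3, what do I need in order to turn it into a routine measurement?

I can't simply tune on the vial. In small-scale lager from barley heavily inoculated with F. culmorum, that feature is a different compound from N-coumaroylserotonin, eluting separately and giving 131.05 instead of 147.04. The standard's transition could miss it. Wheat may or may not behave likewise, so I'll record MS/MS of spiked and unspiked extract and compare retention and the acyl ion. If retention and diagnostic fragments agree, I'll use the standard. If my peak runs separately and gives 131.05, I'll drop the name and try 323.1 → 131.05 on damaged-lot and healthy-lot beers before adopting it.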